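Dear student,

A radiologist would naturally assume that software correcting iodine measurements for body size will do for calcium too. Both are identified by comparing X-ray attenuation at two energies. But calcium's ratio shifts less with size, so the software overcorrects, and even the direction of the error can depend on the scan technique.

Sleep researchers likewise count stillness between infrared beams as sleep, which works tolerably in lean mice. In obese mice it can conceal extra sleep, perhaps because a broad body breaks a beam with the slightest stir. Each method assumes that the newcomer behaves like the subject it was built for. That brings me to your plan.

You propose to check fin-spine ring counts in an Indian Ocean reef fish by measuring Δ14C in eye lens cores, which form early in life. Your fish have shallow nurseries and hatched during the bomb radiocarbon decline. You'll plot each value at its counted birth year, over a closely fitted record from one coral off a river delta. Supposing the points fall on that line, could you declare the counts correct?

Your yardstick was made from something other than what you're measuring, and in such cases agreement can mean that two errors have cancelled. The coral is your iodine or lean mouse, and the lenses are the newcomer. If the coral runs high, missed rings would slide your points toward later years and onto the line. You would approve ages that are too young.

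For your ocean and tissue this is only a suspicion. But north Caribbean coral can lie about 5‰ above local otoliths, worth some two years, despite a tight fit and a river that might be expected to lower it. Please don't infer the sign from your delta. Measure it with 25 to 30 dated local samples, using age-0 otoliths and the edges of archived adult ones, and compare slope and level over shared years. Because lens carbon comes from food, you need one further check: lenses from known-age juveniles should fall within that otolith line's 95% prediction intervals before you use it to judge the counts.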